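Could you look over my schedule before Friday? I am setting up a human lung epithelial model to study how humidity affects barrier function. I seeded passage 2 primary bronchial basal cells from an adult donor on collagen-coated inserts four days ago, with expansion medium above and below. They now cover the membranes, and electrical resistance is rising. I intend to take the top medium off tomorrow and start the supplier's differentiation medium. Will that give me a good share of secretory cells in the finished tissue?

Yes, go ahead tomorrow. Lifting at confluence does cost you secretory cells in a different lung model, primary fetal alveolar cultures in small-molecule medium. There, type II cells build up after the monolayer closes and favor submersion, so one waits until day 7 to 14. Yours are adult bronchial basal cells. They generate secretory and ciliated cells after the lift, and you have no alveolar type II population to wait for. Prolonged submersion would only hold back ciliation.

The standard plan fits your experiment.

1. Confirm that each membrane is covered right to its edge, since gaps let medium flood the surface.
2. Aspirate the upper chamber and put differentiation medium in the lower one.
3. Feed from below as the supplier directs, and gently rinse away mucus once it starts collecting.
4. Allow about four weeks, following resistance and watching for beating cilia.
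5. Stain a spare insert for MUC5AC and SCGB1A1 to confirm goblet and club cells, then begin your humidity exposures.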